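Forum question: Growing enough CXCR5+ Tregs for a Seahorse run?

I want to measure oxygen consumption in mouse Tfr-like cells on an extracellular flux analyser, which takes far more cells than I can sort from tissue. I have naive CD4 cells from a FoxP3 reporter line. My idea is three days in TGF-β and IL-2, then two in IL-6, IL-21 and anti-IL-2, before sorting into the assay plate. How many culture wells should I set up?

**Best answer:** Change the culture before counting wells. Your first stage holds CXCR5 down with added IL-2, and your second dismantles the FoxP3 you just induced. Most of the resulting CXCR5+ cells wouldn't be regulatory. Tregs from immunised animals cope with IL-6 and IL-21, but culture-induced ones do poorly.

TGF-β gives you both markers if it's there from the start and the cells regulate their own IL-2. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28 (2 µg/mL each). Plate 4×10⁴ cells in 200 µL complete RPMI, immediately adding just TGF-β (try 5 ng/mL) plus anti-IFN-γ and anti-IL-4 (try 10 µg/mL each). Leave them in place and sort at 3.5 days.

Something like 40% should be double-positive, though that's one lab's figure. Run a small plate first and divide the number you need by your sorted recovery per well. Keep the density unchanged when scaling up.

Verify FoxP3 with an intracellular stain, as reporters linger. Also compare with fresh Tfr cells before assuming the metabolism matches.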